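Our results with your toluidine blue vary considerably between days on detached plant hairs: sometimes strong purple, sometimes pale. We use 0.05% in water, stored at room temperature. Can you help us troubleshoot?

The likeliest cause is making the stain in plain water. Toluidine blue binding depends on the charge on wall pectins, and the pH of an unbuffered solution shifts with the water and whatever the sample carries in. Try 0.05% in 0.1 M sodium acetate at pH 4.4, stain for a fixed time, then rinse and mount in that buffer.

I'd consider the causes in this order:

1. The pH or salt content varies. Acid, salts and calcium all reduce binding, while leftover EDTA or EGTA can alter the pectin. Keep isolation times constant and rinse the hairs twice in staining buffer first.
2. The hairs differ in permeability. Unfixed Arabidopsis trichomes colour within 5 minutes after vortexing but can need about an hour after gentle stirring, probably because damage lets dye in. Colour concentrated at broken bases is a clue. Standardise leaf age and the method, speed and duration of detachment, and add 0.01% Tween 20 if the hairs float.
3. Dye is lost after staining. Long washes leach it, and ethanol or glycerol can weaken the purple or turn it blue. Use two 30-second rinses and photograph within 15 minutes at fixed exposure and white balance.
4. The solution has deteriorated. Room temperature is normally fine, but dilute dye can precipitate or grow microbes. Keep a 1% stock in the dark, then dilute and filter it weekly.

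To tell these apart, split one batch of hairs between your current stain, fresh stain in water and fresh buffered stain, checking the pH of each and viewing before and after rinsing. If both fresh solutions work, blame the old bottle. If only the buffered one works, suspect pH. Fading after rinsing points to the washes. Timing may differ with species and recipe, so sample at 5, 30, 60 and 120 minutes. If pale hairs catch up, uptake is slow, and you should stain until the coloured fraction levels off.

If everything stays pale, pretreat all samples with 70% ethanol for 30 minutes and rehydrate, or try pH 6.8 buffer for stronger colour. Keep a large reference batch in 70% ethanol and include some in every run, so you can distinguish staining variation from real differences.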